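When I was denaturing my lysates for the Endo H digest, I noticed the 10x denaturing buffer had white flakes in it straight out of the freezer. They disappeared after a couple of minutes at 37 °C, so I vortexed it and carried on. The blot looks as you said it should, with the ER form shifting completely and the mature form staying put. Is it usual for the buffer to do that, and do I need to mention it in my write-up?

Yes, that's completely normal. The flakes were SDS, which comes out of solution in the cold, especially in a concentrated stock. Warming and mixing until clear is the standard remedy, and the complete shift of your ER form shows that the denaturation and digest worked.

There's no need to mention it in your write-up. Just report the usual denaturation and digestion conditions and the enzyme supplier.

Do the same next time, making sure the whole tube is clear before pipetting, and keep it at room temperature while you set up, since the SDS will come out again on ice.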